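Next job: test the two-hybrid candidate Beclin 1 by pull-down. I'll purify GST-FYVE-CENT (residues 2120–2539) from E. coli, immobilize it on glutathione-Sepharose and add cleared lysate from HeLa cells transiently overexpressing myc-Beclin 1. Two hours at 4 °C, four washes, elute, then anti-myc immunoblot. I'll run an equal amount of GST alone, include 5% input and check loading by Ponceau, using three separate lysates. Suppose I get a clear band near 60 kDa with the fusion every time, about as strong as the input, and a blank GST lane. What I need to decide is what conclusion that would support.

I first want to know whether anything besides myc-Beclin 1 could give that band. The fusion should be roughly 72 kDa, from about 46 kDa of fragment plus 26 kDa of GST, and its breakdown products or co-purifying bacterial GroEL could run near 60 kDa. Neither would appear in the GST lane. However, they lack the myc epitope, so they would need to cross-react strongly and co-migrate with the input band. That is unlikely, and fusion beads incubated with untransfected lysate would settle it cheaply.

The Sepharose, glutathione, GST and washes are shared with the control, so its blank lane argues against sticking to those or carrying over aggregates. A poorly folded fragment could still be sticky in its own right, and overexpression could favour binding that is weak at normal concentrations. But matching a 5% input means roughly 5% recovery if I load the whole eluate, which is respectable after four washes. For that to be spurious, the artefact would also have to explain the independent two-hybrid hit. Both assays use engineered proteins, so this limits what I can say about native cells without undermining the binding result.

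I would conclude that residues 2120–2539 of FYVE-CENT are sufficient to associate specifically, relative to GST, with myc-Beclin 1 in lysate, confirming the two-hybrid candidate. Direct contact is plausible but unproven, because a HeLa protein could bridge them. I'd use two purified proteins to establish direct binding, and endogenous co-immunoprecipitation to show that the full-length proteins associate at normal levels.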